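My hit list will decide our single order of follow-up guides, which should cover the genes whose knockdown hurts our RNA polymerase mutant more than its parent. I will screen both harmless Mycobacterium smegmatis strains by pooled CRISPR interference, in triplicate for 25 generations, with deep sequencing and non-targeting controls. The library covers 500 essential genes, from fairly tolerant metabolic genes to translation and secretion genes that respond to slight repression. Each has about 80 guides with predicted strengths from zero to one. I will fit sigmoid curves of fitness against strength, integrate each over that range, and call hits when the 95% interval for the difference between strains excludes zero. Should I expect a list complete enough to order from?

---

The area between two sigmoid curves with the same plateau is roughly the depth of the fitness drop multiplied by the shift in midpoint, and that treats your genes unequally. Suppose the mutant needs 30% less repression to suffer the same harm. A tolerant gene's midpoint might move from 0.6 to 0.42, giving an area of 0.18 times the drop. A sensitive gene's might move from 0.05 to 0.035, giving only 0.015, twelve times less for the same proportional change.

Sampling makes this worse. If your 80 guides are evenly spread, only about eight lie below 0.1, and errors in predicted strength can easily exceed that small shift. If even the weakest guides severely impair the parent, both curves lie on the floor throughout. A guide that halves growth falls several thousandfold over 25 generations, leaving few reads in either strain. Translation and secretion genes could thus show no difference even when the mutant really depends on them more. Replicates and deep sequencing reduce noise, but cannot separate two saturated responses.

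A slower-growing mutant could also distort the comparison, though running both strains for equal generations and normalising to non-targeting guides removes much of that. Chance will add false hits too, up to about a dozen in your direction among 500 genes if the intervals are accurate. Those only cost some extra guides and will fall away at follow-up, whereas an omitted gene cannot be recovered with a single order.

I would not expect the list to be complete. It should serve well for tolerant and intermediate genes, but I think there is a substantial risk of missing the most sensitive ones. Order for your hits plus the genes that are already strongly depleted by weak guides in both strains, treating those as unresolved. For that added group, choose a graded series of very weak guides, so that the parent grows well enough for a difference to show.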